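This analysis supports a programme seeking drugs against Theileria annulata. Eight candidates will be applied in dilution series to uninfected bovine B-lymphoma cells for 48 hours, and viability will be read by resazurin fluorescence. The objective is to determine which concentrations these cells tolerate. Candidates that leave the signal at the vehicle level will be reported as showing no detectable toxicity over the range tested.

Viability will be the primary endpoint. It produces false negatives when used to judge antiparasitic activity in Theileria-transformed cells, where load can fall substantially while the host grows normally. The cells in this study are uninfected, so there is no parasite response to overlook, and their own health is what we want to measure. The standard analysis applies.

1. Each plate will carry vehicle wells, medium-only blanks and a known cytotoxic control. Solvent concentration will be constant across the dilution series. Cell-free wells containing each candidate will reveal any direct interference with the dye.
2. Seeding density and dye incubation will be chosen to keep fluorescence within the linear range. Every concentration will be run in triplicate wells on three separate days.
3. A plate will be accepted if its vehicle wells are consistent and clearly separated from the cytotoxic control. Other plates will be repeated.
4. Percentage viability will be calculated as 100 × (treated signal − blank) / (vehicle signal − blank), using controls from the same plate.
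5. Replicate wells will be averaged within each day, and days will be treated as the independent replicates.
6. Where the response supports it, a four-parameter logistic curve will be fitted against log concentration. The concentration giving 50% of the vehicle signal will be reported as a geometric mean across days, with its range.
7. Where viability never falls to half, that concentration will be reported as exceeding the highest dose, without extrapolation. Any partial decline will be described.

A candidate whose signal stays at the vehicle level throughout will be reported as having no detectable toxicity in this line over 48 hours at the concentrations tested. No parasite staining is required for that conclusion. Tolerated concentrations will be taken directly from the resazurin data and passed to the project team.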